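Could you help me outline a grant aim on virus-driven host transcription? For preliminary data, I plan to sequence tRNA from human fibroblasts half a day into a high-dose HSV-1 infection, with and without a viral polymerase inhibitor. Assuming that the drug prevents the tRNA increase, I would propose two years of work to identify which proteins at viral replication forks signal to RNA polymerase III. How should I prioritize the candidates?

Test the premise before ranking candidates. Polymerase inhibitors do prevent this increase, in all likelihood by leaving viral expression too low, but nonreplicating ICP4-deficient HSV-1 induces tRNA about normally. Viral forks are therefore dispensable.

Put that mutant in your pilot, with genome qPCR and spike-in-normalized total viral RNA for every arm. Induction without amplification rules out a strict requirement, although replication might still contribute normally. No induction would settle nothing, given the mutant's own reduced expression.

Write the aim around what inducing infections have in common, and drop the fork screen as its foundation.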